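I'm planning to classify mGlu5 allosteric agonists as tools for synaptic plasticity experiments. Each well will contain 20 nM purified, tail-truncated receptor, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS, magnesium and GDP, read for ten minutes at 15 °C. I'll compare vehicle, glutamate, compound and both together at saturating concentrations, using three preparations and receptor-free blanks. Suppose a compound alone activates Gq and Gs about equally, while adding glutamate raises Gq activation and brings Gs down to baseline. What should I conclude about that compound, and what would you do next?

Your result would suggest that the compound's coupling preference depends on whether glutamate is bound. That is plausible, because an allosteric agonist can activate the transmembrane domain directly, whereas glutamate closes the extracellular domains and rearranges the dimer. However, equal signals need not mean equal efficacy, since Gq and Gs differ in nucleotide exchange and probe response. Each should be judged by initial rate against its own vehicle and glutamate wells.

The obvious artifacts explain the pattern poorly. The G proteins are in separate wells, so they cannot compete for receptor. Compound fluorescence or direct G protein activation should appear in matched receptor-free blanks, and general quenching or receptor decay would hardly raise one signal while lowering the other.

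Before assigning the missing response to the ligands, though, I would ask whether the assay conditions could disadvantage one partner. This receptor and its G proteins normally meet at a bilayer, which helps position them and influences which receptor conformations are stable. In LMNG, even with CHS, the state reached with both ligands might couple adequately to Gq but poorly to Gs. Neither the blanks nor the healthy Gq signal would distinguish that from true selectivity. It is only a possibility, but your design never varies the environment and so cannot test it.

I would record that Gs activation was lost in detergent and withhold any label of Gq bias. Then reconstitute the same truncated receptor in nanodiscs and rerun vehicle, glutamate, compound and the combination against both proteins at 15 °C, using the nanodisc vehicle wells as baseline. Recovery of Gs activation with the combination would show that the switch depends on the receptor's surroundings. Continued loss would support selectivity and justify testing full-length mGlu5 in cells.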